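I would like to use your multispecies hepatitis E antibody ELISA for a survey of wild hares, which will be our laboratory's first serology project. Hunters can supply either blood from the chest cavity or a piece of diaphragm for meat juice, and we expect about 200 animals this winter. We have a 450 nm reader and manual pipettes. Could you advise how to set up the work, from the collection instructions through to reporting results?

I would use chest cavity blood, which usually contains more antibody, and collect diaphragm as a backup. Check the insert for both sample types, since a multispecies claim does not guarantee validation in hares.

Give hunters gloves, a prenumbered screw-cap tube, a bag and a form for date, location, sex and age class. Ask for 2 to 5 mL of blood free of gut contents and a piece of diaphragm muscle about 3 cm square, delivered chilled within 48 hours. Hares can carry tularaemia and brucellosis, so exclude visibly diseased animals and process samples in a biosafety cabinet.

Centrifuge blood at 1,500 g for ten minutes and freeze two supernatant aliquots at minus 20 °C. Freeze and thaw diaphragm to release juice, which usually needs less dilution. Compare about 20 pairs, including positives, before substituting it.

Five plates should cover practice, screening and repeats, and an eight-channel pipette is worth buying for consistent timing. Start with controls and a few samples, following the insert's dilutions, incubations and washes. A dilution set for other species may give false positives in hares, so if you can obtain known negative and positive hare sera, run them at a few twofold dilutions to check which keeps negatives below the cut-off without losing positives. Include controls in every run, retest positive and doubtful samples in duplicate, and ask a reference laboratory to confirm them.

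Report apparent seroprevalence with a 95% confidence interval, stating the sample type, dilution and cut-off, and whether these were validated for hares. Antibodies indicate exposure, so also freeze liver at minus 80 °C if you want PCR for current infection.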